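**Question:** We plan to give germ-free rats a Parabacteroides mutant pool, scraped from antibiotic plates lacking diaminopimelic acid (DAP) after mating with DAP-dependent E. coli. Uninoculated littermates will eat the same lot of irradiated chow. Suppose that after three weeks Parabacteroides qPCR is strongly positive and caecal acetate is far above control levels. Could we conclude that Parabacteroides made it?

**Best answer:** Diet is the usual suspect with acetate, but your shared chow takes care of that.

Look instead at the live helper whose removal you never verify. A few survivors can become a large population where nothing competes, and a targeted assay won't report them.

Your donor usually resists the antibiotic, leaving only DAP starvation, which it may survive through residual DAP, cross-feeding or escape from its dependence. Such carryover can happen in germ-free mice, so suspect it in rats. E. coli makes acetate, which could inflate the share you assign to Parabacteroides.

You can't draw that conclusion until you've looked for the donor. Plate the actual inoculum aerobically, with and without DAP, so that the anaerobe can't grow. Even if nothing appears, run shotgun profiling or E. coli qPCR on caecal DNA, alongside germ-free samples, extraction blanks and a donor-spiked control. Confirm positives by culture and donor-specific markers. If the donor is there, report both loads and attribute the acetate to a mixed exposure.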